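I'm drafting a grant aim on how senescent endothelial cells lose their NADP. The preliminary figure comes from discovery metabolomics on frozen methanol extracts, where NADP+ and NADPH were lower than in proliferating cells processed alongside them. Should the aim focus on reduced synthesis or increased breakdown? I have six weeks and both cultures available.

Spend the first weeks establishing that the pool falls, since both aims depend on it. Discovery profiling can misreport the direction. Senescence may change how well these cofactors survive extraction, which side-by-side processing would not correct. Evidence on how often this happens is sparse.

1. Check whether precursors, pentose phosphate intermediates and NADP-dependent products tell a conflicting story. Continue even if they don't.

2. Harvest about five fresh wells of each culture directly into cold 40:40:20 acetonitrile:methanol:water plus 0.1 M formic acid. Keep them on ice for about three minutes, neutralize with roughly 9 µL of 15% ammonium bicarbonate per 100 µL, and spin cold.

3. Measure both forms that day by targeted LC-MS against their own fresh standards.

4. Include separate extraction spikes of each form for both cultures. Inspect conversion, and confirm that (spiked − unspiked) / added varies between cultures far less than your claimed change.

5. Divide summed moles by protein from parallel wells.

If the decrease holds, propose testing synthesis against breakdown. Otherwise, build the aim on the validated result and mention the discrepancy.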